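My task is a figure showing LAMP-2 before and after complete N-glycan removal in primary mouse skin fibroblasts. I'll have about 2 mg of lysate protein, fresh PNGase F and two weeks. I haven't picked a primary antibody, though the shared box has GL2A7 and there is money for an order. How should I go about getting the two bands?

With primary cells the first worry is usually running out of material, but 2 mg will fill dozens of lanes.

A before-and-after picture needs a reporter that is indifferent to the treatment. Reporters respond to particular features, so brightness with one form promises little about the next. I remember that a vesicle marker can shine in some branches of a fly neuron while missing output synapses in others, probably because it favours peptide-filled vesicles.

If I chose my antibody by its handsome untreated band, I could similarly miss the product and record a size change as degradation. GL2A7 carries just that risk, since its mouse LAMP-2 signal can disappear after PNGase F. The reason is unproven, and the loss isn't seen everywhere, so I'll test it on a spare strip.

For the figure I'll order a cytoplasmic-tail antibody, since the tail has no glycans, and check its isoform specificity. I'll validate it on a digest beside an identically handled mock, with C54H11 against LAMP-1 as the digestion control. At 0.11 kDa per mature residue, plus remaining O-glycans, it should show a band around 40–50 kDa before I commit to it.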